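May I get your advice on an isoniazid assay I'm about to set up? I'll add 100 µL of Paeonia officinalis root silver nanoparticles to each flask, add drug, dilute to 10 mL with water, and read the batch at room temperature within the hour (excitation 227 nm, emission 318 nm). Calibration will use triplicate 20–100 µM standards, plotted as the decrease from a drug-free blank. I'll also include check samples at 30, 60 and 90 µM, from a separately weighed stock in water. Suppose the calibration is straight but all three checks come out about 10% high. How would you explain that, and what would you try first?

The shape of the error is the best clue. Readings near 33, 66 and 99 µM indicate a proportional difference between checks and standards. Both contain only isoniazid, water and the same nanoparticles, so anything that acts equally on them is absorbed into the calibration. That includes isoniazid's absorption of the 227 nm excitation light. It may contribute to the fluorescence loss and cause slight curvature, but it cannot make one stock read uniformly higher than another.

A faulty blank or steady nanoparticle drift is another possibility. Either would mainly add a constant apparent concentration, so a 3 µM error would be 10% at the lowest check but only about 3% at the highest. That fits poorly. A slow drug–particle reaction could give a proportional error, but the checks would need systematically different incubation times, with the response still changing by a tenth over that gap. This is less likely within one batch and is easily excluded by interleaving the readings.

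The main thing shared by all three checks and by none of the standards is their stock. A 1 mg error in a 10 mg weighing would be enough, as would incomplete transfer, incomplete dissolution or a dilution mistake. A straight calibration cannot reveal such an error because every standard inherits it.

The likeliest explanation is therefore a stock mismatch, with either the check stock about 10% too strong or the calibration stock about 9% too weak. First, dilute both to a nominal 100 µM without nanoparticles and compare their absorbance near 262 nm in quartz, expecting roughly 0.4. A check-to-calibration ratio near 1.10 confirms the mismatch, and a fresh stock made from a larger weighing will show which is wrong. If the stocks agree, rerun standards and checks interleaved, with matched incubation times and repeated blanks, before applying any correction.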